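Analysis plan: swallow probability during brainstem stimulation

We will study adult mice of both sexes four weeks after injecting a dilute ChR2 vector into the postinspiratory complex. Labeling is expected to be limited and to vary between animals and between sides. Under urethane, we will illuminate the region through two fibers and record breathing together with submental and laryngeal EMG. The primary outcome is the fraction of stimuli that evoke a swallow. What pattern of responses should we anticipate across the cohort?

We expect a mixture. Better-transfected mice should show swallows and graded laryngeal activation, and very sparsely transfected mice may show laryngeal activation alone. Mice with reduced, uneven expression can also give a response in both muscle groups that peaks in the larynx first and lengthens with the light. Counting all paired bursts could therefore overstate our primary outcome, so we will proceed as follows.

1. We will inject 0.1 cc of water into each mouth to obtain reference swallows, noting any mouse that fails to swallow it.
2. We will deliver 25 bilateral pulses at each of 40, 80, 120, 160 and 200 ms, using 0.75 mW per laser at random respiratory phases.
3. For each paired burst, we will calculate lag as laryngeal peak time minus submental peak time.
4. We will plot burst duration against pulse length within each mouse, keeping positive and negative lags apart.
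5. We will score a swallow when the lag is positive and the burst outlasts short pulses and holds its duration. It need not match the reference in size, because light-evoked swallows are about a third shorter and can be weaker.
6. We will classify responses with negative lag and growing duration as ambiguous. They might reflect a partly engaged swallow pattern generator, or ordinary laryngeal activation with some submental activity below swallow threshold.
7. We will count transfected neurons on each side and relate the counts to response type. Too little or mostly one-sided recruitment is the probable cause, but low counts and asymmetry occur together, and placement and anesthetic depth may also vary, so we will not assign the effect to one factor.

Swallow probability will be the number of events accepted in step 5 divided by the number of pulses delivered. Ambiguous responses will be reported in their own column for every mouse.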